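A fly neurobiologist would naturally assume that an hour, which suffices for light-triggered firing to induce genes, also suffices for potassium chloride. Yet dissected brains respond to the salt more slowly, for reasons unknown, and many genes missing at 60 minutes appear by 90. A sampling time inherited from a quick response understates a slower one.

**Worked case: sizing an inoculum**

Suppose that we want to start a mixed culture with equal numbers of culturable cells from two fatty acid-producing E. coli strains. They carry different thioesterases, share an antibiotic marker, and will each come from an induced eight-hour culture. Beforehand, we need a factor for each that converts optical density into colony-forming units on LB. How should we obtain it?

The calibration depends on an outcome that the two populations may reach at different speeds, and whatever arrives after scoring counts as nothing. Overnight incubation is our equivalent of the neurobiologist's hour. It would give a slowly recovering strain too small a factor, so we would add too much of it while believing the mixture balanced.

Cells stressed by their product can continue forming colonies for some five days, probably because injury postpones growth. Even similar strains differ in this delay, and the tardier may be considerably more viable. Each factor must therefore come from a count that has stopped climbing.

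Record the optical density, plate several dilutions on nonselective LB, and incubate overnight at 37°C. Continue at room temperature, guarding against drying and marking colonies daily. Allow at least five days, and require two consecutive days without additions. From plates with 30–300 final colonies, calculate CFU/mL and divide by the optical density.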